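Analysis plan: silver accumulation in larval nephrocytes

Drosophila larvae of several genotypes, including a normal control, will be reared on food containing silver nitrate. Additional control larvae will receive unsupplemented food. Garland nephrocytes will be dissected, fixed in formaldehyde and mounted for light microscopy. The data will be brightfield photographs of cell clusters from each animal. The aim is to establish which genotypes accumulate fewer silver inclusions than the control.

Only images taken after a standard UV exposure will enter the comparison. Unexposed inclusions can be yellowish, so photographing them directly, or protecting them from UV, risks understating accumulation and obscuring differences between genotypes. Brief UV turns them permanently brown, probably by reducing silver compounds to metal. Since colour then reflects both silver and illumination, the dose must be equal throughout.

1. We will warm up the mercury lamp and select one objective, attenuation and fluorescence field diaphragm setting for all samples.
2. We will photograph a spare silver-fed control before exposure through the DAPI cube and after cumulative totals of 5, 10, 20 and 40 seconds. The shortest time beyond which granules stop darkening will become the standard. About 10 seconds is a reasonable expectation for a 100 W lamp, but is not an established optimum.
3. Camera settings will be chosen on a developed normal control and then locked.
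4. Clusters will be found and focused in brightfield. Any fluorescent labels will be recorded next, with equal exposures, before development can bleach them.
5. Every cluster will receive the standard timed exposure, whether or not granules are visible. Illuminated areas will not overlap.
6. With the shutter closed, we will photograph several brightfield planes and merge them by focus stacking to include granules at all depths.
7. Cells from unsupplemented food will be treated identically. A batch will be accepted if these lack brown granules and silver-fed normal cells show distinct ones.
8. Each larva will be scored as having distinct, sparse or no granules, and genotypes will be compared on these scores.

The evidence for the colour change is qualitative, and darkness has not been shown to be proportional to silver content, so we will not report silver amounts. Genotypes that remain nearly empty will receive a short fluorescent dextran pulse in fresh preparations to help separate impaired uptake from impaired lysosomal delivery.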